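A protein fresh from E. coli can run as a phosphorylated band before it has met any added enzyme. The bacterium probably attaches the phosphate. Since the gel can't show who put it there, the enzyme gets undue credit and treatments look more alike than they are.

What I take from this reading is that standard starting material may already show the very outcome being scored.

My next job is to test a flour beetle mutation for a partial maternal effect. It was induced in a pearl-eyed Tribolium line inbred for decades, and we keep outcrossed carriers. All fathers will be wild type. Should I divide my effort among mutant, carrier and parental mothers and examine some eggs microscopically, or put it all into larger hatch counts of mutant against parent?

The second way treats an old line as a blank. The line is my bacterial protein, and dead eggs are my band: if they're already common, I could overlook the mutation. Carriers alone might make me overrate it.

I don't know that these beetles are subfertile, but the Drosophila *bw; st* parent can be, losing around half its eggs, apparently before the first mitosis finishes. So I'll take the first way, counting 300 eggs per group and checking the controls against each other. If they differ, I'll stain timed embryos with DAPI, piloting the times for beetles. I'll locate the parental arrest, then analyse every group with and without it, looking for a mutant difference that persists against both controls.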